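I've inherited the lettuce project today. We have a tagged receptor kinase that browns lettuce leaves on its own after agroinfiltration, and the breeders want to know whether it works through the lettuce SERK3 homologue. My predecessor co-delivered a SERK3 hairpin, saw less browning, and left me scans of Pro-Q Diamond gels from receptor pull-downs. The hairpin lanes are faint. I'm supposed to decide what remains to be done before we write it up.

Ordinarily I'd read faint Pro-Q bands as reduced phosphorylation, but they could simply contain less receptor. I can't assume a quieter receptor builds up. Kinase-dead SOBIR1 does, yet active SOBIR1 declines when SERK3 is silenced. That is known from Nicotiana benthamiana, so I need to check lettuce myself.

I'll start with pull-downs from equal total protein, harvested before browning, and blot for the tag. A drop would leave the hairpin result confounded.

Then I need to obstruct SERK3 without removing it. I'll make untagged lettuce equivalents of the dominant-negative BAK1 variants D416N and C408Y, and co-express each with the receptor in unsilenced leaves. Wild-type SERK3 and a neutral construct will go alongside, with inocula tuned until receptor amounts agree.

Each gel gets Sypro Ruby after Pro-Q. My number is 100 × (Pro-Q/Sypro for the receptor band) / (that ratio in the neutral control), with kinase-dead receptor showing background. If both that number and browning are lower with the variants than with wild-type SERK3, I can argue for a signalling role.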